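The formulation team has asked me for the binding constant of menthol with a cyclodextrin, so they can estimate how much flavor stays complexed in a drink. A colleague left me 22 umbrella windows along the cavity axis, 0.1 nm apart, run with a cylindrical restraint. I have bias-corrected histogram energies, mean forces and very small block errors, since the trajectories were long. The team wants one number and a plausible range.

The constant comes from integrating exp(−G/RT), so missing the well depth by under 2 kJ/mol can double it. Everything rests on the profile G, which I will fit with a Gaussian process.

Those tiny errors should not become its noise. Long runs reduce sampling scatter, but whatever my kernel cannot represent remains. If I allow nothing for that, the length scale may shrink until the curve follows every residual, and I will integrate a false well. I therefore need to learn a shared histogram noise σf and a shared force noise σd.

First, I will differentiate k = w² exp[−(x−x′)²/(2ℓ²)] to assemble K for energies and slopes together. Adding blockdiag(σf²I, σd²I) and a little jitter gives C. The logarithms of all four parameters get wide normal priors, scaled to my spacing and the observed energies and forces, with ample room above the block errors.

Each window's energy zero is arbitrary, so I will use P = C⁻¹ − C⁻¹H(HᵀC⁻¹H)⁻¹HᵀC⁻¹. Here H records window membership for energies and is zero for forces. With the data stacked in y, my log target is ½Σᵢ[ln Pᵢᵢ − (Py)ᵢ²/Pᵢᵢ] plus the log priors.

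Next come four No-U-Turn chains from scattered starts, each with 500 warmup steps and 1,000 draws. I need R̂ under 1.01 and effective sample sizes over 200. I will average the conditional profiles and add their covariance to the average conditional covariance. For the constant, I will sample one whole curve per draw, zero it in solvent, integrate over the bound region and apply the restraint and standard-state corrections.

This recipe has little validation, so I will look for extra modes or ℓ far under 0.1 nm, compare with weighted histogram analysis, and confirm that fewer windows and shorter runs widen the range. I should tell the team that even this range may be optimistic.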